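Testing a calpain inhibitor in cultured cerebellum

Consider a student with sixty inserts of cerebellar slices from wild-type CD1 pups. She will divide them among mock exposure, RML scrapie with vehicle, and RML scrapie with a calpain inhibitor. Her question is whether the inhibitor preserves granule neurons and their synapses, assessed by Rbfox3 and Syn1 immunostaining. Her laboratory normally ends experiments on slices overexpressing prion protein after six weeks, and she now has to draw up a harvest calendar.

The calendar should follow the course of disease in CD1 mice, because their slices can degenerate just as slowly. Prion load levels off at about eleven weeks, but neuronal and synaptic loss should not be expected before about day 140. Simply doubling the familiar six weeks could end the work two to three months before the inhibitor has anything measurable to prevent.

Take small samples on days 28, 56, 84 and 112, and save most inserts for days 140 and 168. Designate day 168 as the primary comparison. Sound cultures can survive these 24 weeks, although a backup batch is prudent. Allow 72 mL of medium per insert, plus overage, for three weekly 1 mL changes.

Measure stained area in confocal projections, averaging three granule-layer fields per slice. Overlapping groups on days 84–112 are normal, and glial markers give no dependable advance warning. Judge the inhibitor only after infected vehicle slices have fallen below age-matched mocks. If they never do, the result is inconclusive.

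This timing comes from limited data, and subtle loss may start sooner. A local pilot can establish whether a shorter run is safe.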